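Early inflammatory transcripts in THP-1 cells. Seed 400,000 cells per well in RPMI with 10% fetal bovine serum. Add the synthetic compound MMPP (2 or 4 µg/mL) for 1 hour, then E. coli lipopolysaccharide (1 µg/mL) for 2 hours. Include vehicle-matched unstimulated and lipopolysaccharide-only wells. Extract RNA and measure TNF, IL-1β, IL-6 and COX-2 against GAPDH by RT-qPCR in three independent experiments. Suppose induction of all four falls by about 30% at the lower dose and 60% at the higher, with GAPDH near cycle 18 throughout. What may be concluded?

The comparison that matters is MMPP plus lipopolysaccharide against lipopolysaccharide alone. With vehicle, serum, cell number and timing matched, the main unintended difference could be cell health, since injured cells might mount a weaker response and make the compound look anti-inflammatory.

Simple cell loss would lower the target transcripts and GAPDH together, and so would largely cancel in the ratio. To explain a 60% fall, something like half the cells would have to stop responding while retaining their GAPDH RNA, or most would have to be substantially impaired, within just three hours. That is a lot to ask of roughly 7 to 15 µM compound in 10% serum, and nothing here points to it. Steady GAPDH argues against gross RNA degradation, although it is not a viability measurement, particularly if you loaded equal RNA. A parallel viability reading would document the point, but toxicity is an unlikely explanation.

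Normalisation could also fail to cancel if treatment changed GAPDH itself. However, producing an apparent 60% reduction would require GAPDH to rise 2.5-fold, appearing about 1.3 cycles earlier. With comparable input and GAPDH near cycle 18 throughout, that does not fit. The reference is doing its job.

You can conclude that MMPP pretreatment dose-dependently reduces the early lipopolysaccharide-induced accumulation of TNF, IL-1β, IL-6 and COX-2 mRNA in THP-1 cells, by about 30% at 2 µg/mL and 60% at 4 µg/mL. That supports an anti-inflammatory effect at the transcript level under these conditions. The molecular target, the selectivity of the effect and its consequences for secreted protein remain separate questions.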